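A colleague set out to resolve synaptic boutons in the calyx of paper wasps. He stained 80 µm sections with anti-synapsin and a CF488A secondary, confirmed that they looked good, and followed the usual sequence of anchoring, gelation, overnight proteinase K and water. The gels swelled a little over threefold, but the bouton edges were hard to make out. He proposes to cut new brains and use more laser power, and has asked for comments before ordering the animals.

The faint images are unsurprising, and the proposal misses the most useful change. Each gel now holds its fluorophores in about thirty times the original volume, and some were lost along the way. A stronger laser will bleach those that remain more quickly.

He should replenish the label once digestion is finished. It is a mistake to treat digested tissue as having nothing left to bind, since another pass with primary and secondary can make synapsin markedly brighter.

In the next run, he should rinse away the proteinase K with PBS and return the gels to anti-synapsin under the original conditions, typically 1:50 for two days at 4 °C. Washing, two days in 1:250 secondary at 4 °C, and further washing should follow. The water changes come last. This lengthens the schedule by four days or more.

Because the support is qualitative and wasp tissue may behave differently, he should start with spare sections. Neighboring gels stained once, stained twice and never given primary, all imaged alike, will show whether the added brightness is specific.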